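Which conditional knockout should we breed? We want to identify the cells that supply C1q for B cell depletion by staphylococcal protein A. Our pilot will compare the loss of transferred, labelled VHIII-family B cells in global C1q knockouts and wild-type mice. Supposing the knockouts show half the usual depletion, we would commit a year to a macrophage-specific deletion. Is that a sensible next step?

That cross assumes something your pilot cannot establish. C1q-deficient mice do respond weakly to protein A, but human polyclonal IgG brings them up to normal with C1q still absent. Protein A depends on host IgG, and mouse subclasses range from ineffective to fully effective. Your knockouts might simply carry different antibodies.

Run immunoassays on both lines for total IgG, each subclass and IgG that binds protein A. If the profiles agree, go straight to restoring C1q in knockouts or acutely blocking it in wild types.

If they disagree, test each line with and without 1 mg of intraperitoneal human polyclonal IgG, given 24 hours before cell transfer. Never swap in monoclonal VHIII-family IgG2a, which can make the challenge rapidly fatal. Four hours after transfer, inject 1 mg of endotoxin-free protein A or vehicle intraperitoneally. Count splenic targets 72 hours later, taking depletion as 1 − (treated recovery / mean vehicle recovery) within each line and IgG condition.

Equal depletion means C1q is dispensable with that IgG present, without excluding a role otherwise. A remaining gap calls for restoration or blockade. Hold the breeding until a direct test implicates C1q.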